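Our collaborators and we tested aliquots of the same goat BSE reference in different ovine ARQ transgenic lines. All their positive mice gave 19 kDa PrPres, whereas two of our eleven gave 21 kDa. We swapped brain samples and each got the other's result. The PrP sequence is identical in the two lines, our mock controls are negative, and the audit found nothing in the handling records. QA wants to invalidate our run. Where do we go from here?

I would ask QA to hold the run as valid but unexpected, pending a short investigation. Goat BSE can give 21 kDa PrPres in a minority of mice in one ovine ARQ line and only 19 kDa in another, so your two neither exclude BSE nor establish contamination. Assuming the swap means each laboratory confirmed the other's typing, the difference is in the brains, and you have no demonstrated procedural failure. If a predefined acceptance criterion was missed, record the deviation and withhold dependent classifications, but keep the data.

There are three explanations worth considering:

- A mouse line effect is my best bet. Identical PrP sequences do not make lines equivalent. Expression level or genetic background may affect which variant emerges, though neither is proven here. Compare brain PrP levels in uninfected mice from both lines.
- The reference may contain a minor 21 kDa component that your line amplifies more readily. Review its provenance and test retained material, remembering that a blot can miss a trace.
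- Your aliquot may have been contaminated, or two animals misidentified. Negative mocks and clean records make this less likely, but mocks never contact that aliquot. Check whether the two shared a cage or session, and confirm their transgenic line from stored tissue.

First, blot all positive brains from both sites with a core antibody such as Sha31 and with P4 or 12B2, looking for minor 21 kDa signal in the apparently pure 19 kDa mice. Compare survival, glycoform ratios, pathology and spleen PrPres where available. Check your collaborators' group size too, since with a true frequency of two in eleven, a group of ten would show none about 13% of the time.

If doubt remains, inoculate both lines at one facility from a single untouched aliquot, ideally alongside your retained inoculum, with enough mice to detect a minority outcome. A split that follows the line supports host selection, while one that follows the aliquot implicates the material. Subpassage of each type would show whether it is stable.

Meanwhile, report nine 19 kDa and two 21 kDa mice, and agree line-specific acceptance criteria with QA, without fixing a proportion from such small groups. Base BSE calls on individual blots together with attack rates and survival across lines. BSE tends to transmit less efficiently to ovine VRQ mice than to both ARQ and bovine PrP mice, although this may not reveal admixed scrapie.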